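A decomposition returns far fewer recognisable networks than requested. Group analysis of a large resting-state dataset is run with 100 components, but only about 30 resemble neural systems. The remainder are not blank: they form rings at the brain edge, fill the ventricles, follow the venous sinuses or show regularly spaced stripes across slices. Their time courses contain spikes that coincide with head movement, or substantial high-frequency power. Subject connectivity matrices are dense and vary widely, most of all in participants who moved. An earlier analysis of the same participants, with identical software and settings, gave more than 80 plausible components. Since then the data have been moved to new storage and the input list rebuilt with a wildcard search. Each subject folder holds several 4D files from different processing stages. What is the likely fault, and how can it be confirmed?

The wildcard has most likely picked up files from before denoising, either instead of the cleaned files or alongside them. Edge rings and spikes indicate motion, ventricular and sinus components reflect physiological noise, and regular stripes suggest slice or multiband artefacts. Cleanup such as ICA-FIX normally removes these. Left in, they use up components and add shared variance that makes connectivity dense, especially in people who moved.

To confirm it, read the input list recorded in the run's log. Compare the number of entries with the expected number of runs, tally the filenames by processing stage, and compare them with the earlier list if it survives. Too many entries means several stages were included, while the right count with the wrong suffix means substitution. Check every subject, since a mixture could add to the variation between them.

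If the names look right, the next possibility is that the migration put uncleaned data under the cleaned name or redirected symbolic links. Resolve the links and compare checksums with the originals or a backup. Without those, take a few high-motion participants and compare carpet plots and DVARS for each 4D file in their folders. The cleaned version should have lower variance and much weaker spikes at head movements. If the listed file matches the pre-cleanup version, restore the cleaned one, or regenerate it from the saved noise classifications.

Rebuild the list from subject IDs and one exact filename, making the script stop if any run has no match or more than one. Before the full rerun, decompose 50 to 100 subjects with both the faulty and corrected lists. A sharp fall in artefact components with the corrected list settles it.

Then repeat the group decomposition and everything downstream. Simply discarding the 70 bad components won't rescue the analysis, because the remaining networks are coarser and their time courses still contaminated. Save the list and checksums with the results.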